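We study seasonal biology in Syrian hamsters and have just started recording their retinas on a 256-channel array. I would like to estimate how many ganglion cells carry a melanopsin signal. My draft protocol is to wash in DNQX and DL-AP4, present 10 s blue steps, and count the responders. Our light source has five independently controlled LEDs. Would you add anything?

Add a second classifier, because blockade may reveal only a third of candidates, probably mostly M1 cells. Weaker cells seem to need synaptic drive to spike.

Before the drugs, alternate 10 s melanopsin-high and melanopsin-low steps, matched for hamster cones and both bright enough to saturate rods. Look for greater late firing to the high spectrum (p < 0.0025) with no comparable rise at onset. Then run your protocol and count anything passing either test, since few cells pass both. This comes from mice, where labs disagree, so compare your total with anatomical counts.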